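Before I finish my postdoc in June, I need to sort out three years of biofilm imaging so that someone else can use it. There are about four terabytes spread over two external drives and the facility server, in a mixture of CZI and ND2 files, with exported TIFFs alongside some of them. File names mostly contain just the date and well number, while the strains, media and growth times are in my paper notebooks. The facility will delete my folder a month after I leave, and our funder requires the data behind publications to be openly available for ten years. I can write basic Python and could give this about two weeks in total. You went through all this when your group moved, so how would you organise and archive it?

I'd put the published data in the BioImage Archive, which is free, and everything else in institutional storage owned by your PI. Request that space today and copy the facility folder first, then both drives, verifying with checksums. Keep a second copy elsewhere.

Spend two days on a Python inventory with one CSV row per file, giving path, checksum, date, well, pixel size and channels. BioIO reads both formats with its plugins. Keep the CZI and ND2 originals under their existing names, grouped by project and experiment, and drop only TIFFs you can regenerate.

Give the next five days to the notebooks, since only you can decode them. Make a second table of strain, medium, growth time, stain, notebook page and paper figure, joined by date and well. Scan the relevant pages. Do published experiments first, promising unpublished ones next, and leave the rest with just a page reference.

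Use two days for the deposit, following the archive's REMBI metadata guidance and including analysis scripts. Start early because uploads can take days, check your funder's licence requirements, and link the accession to each paper.

On the last day, write a README and ask a labmate to trace one figure back to its raw images unaided. Wherever they get stuck is what still needs documenting.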